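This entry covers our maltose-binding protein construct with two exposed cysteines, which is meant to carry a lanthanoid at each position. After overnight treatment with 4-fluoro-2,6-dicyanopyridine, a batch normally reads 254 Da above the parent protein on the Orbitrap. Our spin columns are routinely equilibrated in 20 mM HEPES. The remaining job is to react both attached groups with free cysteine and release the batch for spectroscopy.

1. **Re-equilibrate the columns in 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl**, then exchange the protein. The condensation depends on salt, and dilute cysteine in our routine buffer may convert nothing overnight.
2. **Bring cysteine to 0.5 M, keeping NaCl at 300 mM**, Tris-HCl at 50 mM and protein at 50 µM. The millimolar doses used for other cyanopyridines tend to leave tags half built, even with salt.
3. Include 10 mM TCEP so that cystine does not precipitate, check that the pH is 7.5, and give the reaction 30 minutes at 25 °C.
4. Require a total gain of 670 Da, because each finished tag contributes 335 Da. Every missing 104 Da marks an unreacted nitrile. Recheck salt and cysteine first if the mass is low, since the salt requirement is poorly mapped across proteins.
5. Desalt only after the batch passes, because unfinished tags will stay unfinished.
6. Add 13,700 M⁻¹ cm⁻¹ to the extinction coefficient at 280 nm, since both tags absorb. Load about 0.6 metal ions per tag to limit precipitation.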